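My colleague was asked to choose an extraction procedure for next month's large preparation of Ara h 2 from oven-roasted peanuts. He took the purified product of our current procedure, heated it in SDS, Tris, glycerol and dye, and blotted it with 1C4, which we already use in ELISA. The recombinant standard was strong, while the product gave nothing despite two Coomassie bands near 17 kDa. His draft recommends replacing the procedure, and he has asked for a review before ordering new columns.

Approving this draft could discard a procedure that works, because it treats an empty lane as proof that the allergen was lost. His loading mixture contained no reducing agent, and in that state natural Ara h 2 from roasted peanuts can escape 1C4 completely. Folded recombinant is detected with or without reduction, so the strong standard does not rescue the conclusion. Performance in ELISA does not establish blot conditions either.

He should repeat the analysis before buying anything. Product and standard should each be prepared twice, once as before and once with DTT at a final 75 mM, then heated for 10 minutes at 95 °C. Each lane should receive 2 µg, with spare wells separating the two sets. A matching Coomassie gel and, if available, a blot with pooled allergic sera at 1:10 followed by anti-IgE will check presence independently.

If 1C4 finds the 16–18 kDa pair in the reduced product, his reason for changing procedures disappears. He should measure yield separately, since the evidence is qualitative and intensity against the recombinant does not indicate amount.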